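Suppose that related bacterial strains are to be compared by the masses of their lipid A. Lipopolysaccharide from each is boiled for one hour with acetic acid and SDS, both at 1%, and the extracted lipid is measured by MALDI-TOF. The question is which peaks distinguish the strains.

Each signal scales with abundance multiplied by fraction released. Spectra alone cannot separate these factors, and release can vary within a species. Hence every new strain needs an independent measure of cleavage.

Cleavage detaches O-antigen, so ladder loss on a silver-stained gel, against untreated material, supplies that measure.

Harsher treatment increases both release and damage. Therefore, if the ladder survives, double both reagents, redoubling if required, sample hourly for four hours, and choose the mildest ladder-free condition.

Because escalation could itself alter peaks, corroborate them with separately purified material boiled in 1 M acetic acid for 1.5 to 4 hours.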